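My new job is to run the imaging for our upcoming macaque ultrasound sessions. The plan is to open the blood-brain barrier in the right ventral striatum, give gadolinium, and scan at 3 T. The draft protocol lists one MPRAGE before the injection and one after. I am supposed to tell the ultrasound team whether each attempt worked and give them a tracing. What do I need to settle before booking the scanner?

A quick verdict of "no opening" could be wrong. Leakage in this part of the macaque brain can barely show on MPRAGE yet form clear foci on T1-SPACE, the variable-flip-angle turbo spin echo scan. Perhaps dark blood helps, or perhaps SPACE responds more to faint leakage.

I need time for both, then. I'll enter TR 700 ms, TE 6.4 ms and 0.5 mm isotropic voxels, collect the anatomy before injecting, and fix the delay from injection to scanning. After registration, I'll trace by hand along the beam path. Slow veins could still fool me, so each spot gets checked in three planes and against the left side.

I can't promise better tracings, since the support is only visual and labs disagree. Our first four sessions will alternate scan order at matched resolution and similar duration. I'll compare target-to-mirror contrast-to-noise, blinded tracings and false spots on the left. If SPACE wins both ways, I'll trace on it. Otherwise I'll stay with MPRAGE, subtracting the baseline and masking vessels as needed.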